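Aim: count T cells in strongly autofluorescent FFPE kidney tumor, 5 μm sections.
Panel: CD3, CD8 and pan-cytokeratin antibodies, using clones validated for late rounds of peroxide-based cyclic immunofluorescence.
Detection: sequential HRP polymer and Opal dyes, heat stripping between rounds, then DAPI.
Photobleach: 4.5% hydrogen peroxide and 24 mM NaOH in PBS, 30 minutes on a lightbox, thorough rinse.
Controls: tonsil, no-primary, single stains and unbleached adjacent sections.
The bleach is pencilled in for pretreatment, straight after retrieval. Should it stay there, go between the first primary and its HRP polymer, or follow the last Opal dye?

The useful thing to ask is what is sitting on the section when the alkaline peroxide arrives. Straight after retrieval, there is only tissue, with its fluorescent background and newly exposed epitopes. Half an hour of oxidation could damage some epitopes, which would ordinarily be a reason to hesitate. Your clones, however, are validated for late rounds of peroxide-based cycling, so they recognize targets that have already endured this kind of chemistry repeatedly. One exposure is unlikely to trouble them.

Move the bleach to after the first primary, and a bound but unfixed antibody must sit through that same half hour at high pH. It could dissociate or be oxidized before the polymer finds it. You would be accepting that risk to protect one epitope that shows no need of protection, while the other two are exposed anyway.

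Wait until after the last Opal, and all three dyes are in the bath. Tyramide anchors them covalently, which lets them stay through stripping, but that bond does not shield the fluorophores from peroxide and light. Dim T cells could drop below your counting threshold.

Following the early-bleached section onward, leftover peroxide could harm HRP, but the thorough rinse, primary incubation and subsequent washes all come before the enzyme does. The pretreatment also helps quench endogenous peroxidase, which is useful in a blood-rich kidney tumor. Next come the heat strips, where tissue might lift or some background might return. The section faces both bleach and heat in any order, though, and your unbleached neighbors will reveal extra tissue loss, while the no-primary control shows the background remaining at the end. Tonsil and single stains already cover staining performance and spectral overlap. DAPI goes on last and never meets the bleach.

None of this calls for another control or a trial of the three positions. Leave the bleach straight after retrieval and run the panel as written.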